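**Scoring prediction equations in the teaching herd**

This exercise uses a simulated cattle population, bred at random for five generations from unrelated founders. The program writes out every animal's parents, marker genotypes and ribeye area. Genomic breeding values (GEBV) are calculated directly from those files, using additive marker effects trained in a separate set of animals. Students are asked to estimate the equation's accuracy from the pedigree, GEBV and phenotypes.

The genotypes and parents here come straight from the simulator, so both are exact. In real herds, imputation mistakes, sample swaps and wrong parents create GEBV variation that does not follow the pedigree, and residual terms must be estimated. These files contain no such errors, so the GEBV can be treated as fully heritable.

1. Build the relationship matrix from all five generations, so that every relationship traces to the founders.

2. Model GEBV as mean + animal, fixing its residual variance at a tiny positive value. This merely keeps the equations solvable.

3. Fit it jointly by REML with ribeye area = fixed effects + animal + residual. Leave the genetic covariance matrix unstructured, because accuracy uses all three of its parameters.

4. Omit the residual covariance, since the GEBV has no residual variation to share. Estimate the ribeye residual normally.

5. Divide the genetic covariance by the square root of the product of the genetic variances. Report this accuracy with its standard error, because a finite simulated herd still has sampling variation.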